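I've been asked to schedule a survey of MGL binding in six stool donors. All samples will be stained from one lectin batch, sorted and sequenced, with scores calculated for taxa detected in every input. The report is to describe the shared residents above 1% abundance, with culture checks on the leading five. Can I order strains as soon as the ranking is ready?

Variation between lectin lots needn't delay me, since there is only one. I do pause at a filter that decides who gets tested, because real positives may lack the qualifying property. Clones engineered to express the repressor CRY1, for instance, can work well yet fail a screen for increased protein. Here the casualties would be binders too scarce to appear before sorting, and a hunt for new binders would need time to culture them.

But my subjects are shared residents above 1%. Every one passes the input filter by definition, and this is the job for which enrichment scores are suited. I'll apply the filter, rank those residents by their mean across donors, order the leading five straight away, and book one round of the usual binding assays.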